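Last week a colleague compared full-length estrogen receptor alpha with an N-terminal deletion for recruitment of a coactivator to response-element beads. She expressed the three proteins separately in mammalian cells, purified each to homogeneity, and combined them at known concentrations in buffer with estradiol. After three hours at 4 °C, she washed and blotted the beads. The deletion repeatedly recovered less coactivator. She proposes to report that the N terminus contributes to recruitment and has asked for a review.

Her reading is reasonable. Reduced recovery by a truncation can mislead when binding takes place in mammalian lysate. There, a deletion may expose a region that invites degradation, and the proteasome can remain active despite cold and a standard inhibitor cocktail. The bait then dwindles after the input has been sampled. That is the setting for adding MG-132 to every sample.

Although her proteins were made in mammalian cells, they were purified before being mixed. The degradation machinery of the lysate was therefore absent from the three-hour incubation, and there is no reason to repeat the work with a proteasome inhibitor. She also set the coactivator concentration herself, so neither construct could have altered its supply through co-expression.

She should finish the analysis in the ordinary way. That means quantifying bands within the linear range, subtracting coactivator bound to beads without receptor, and comparing constructs at similar receptor recovery across her repeats. She can then report that the N terminus contributes to recruitment on this response element under her conditions.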